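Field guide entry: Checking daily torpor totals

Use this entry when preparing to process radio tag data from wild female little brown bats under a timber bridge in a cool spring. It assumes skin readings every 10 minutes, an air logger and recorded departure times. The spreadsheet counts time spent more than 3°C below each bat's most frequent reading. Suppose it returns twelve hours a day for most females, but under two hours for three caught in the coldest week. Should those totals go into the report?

Plot each bat's whole trace first, and see whether the value treated as normal lies among warm readings. Add air temperature, departures, and three candidate baselines: her most frequent reading, her reading before departure, and her 80th percentile. Look for a plateau above about 32°C.

In cool locations, some wild females of this species read cold for days or up to the moment they leave. That pulls the baseline down, and the spreadsheet calls cold hours normal. A small total can therefore belong to a very cold bat.

To rescore, remove days missing more than 60 minutes and pool each bat's remaining readings. Then choose as follows.

- When all three baselines are on the plateau, keep the existing method.
- When only some are, use a warm one and state how much the totals change between baselines.
- When none is, check attachment and throw out faulty readings. The first thing to try next is a baseline from any warm spells. With no warm spells, label the totals unreliable.

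Set the cutoff 3°C below the chosen baseline and count runs of at least two readings beneath it. Do not switch blindly to the percentile. It is serviceable, but unless over about a fifth of readings are warm it drops too, yielding cutoffs in the 20s Celsius. List each day's minimum skin temperature as well, which avoids cutoffs although tag faults still affect it.

A field assistant asks, "Does anyone actually know why they read cold for so long?"

Not for certain. Extended torpor is the likely explanation, but loose or air-cooled tags could account for some low values, particularly at departure. A torpid bat and a fallen tag can both follow the air, so the graph will not decide it. Inspect tags on recapture or look for evidence that they left the roost with the bats, and present the results both with and without any bat whose totals remain unreliable.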